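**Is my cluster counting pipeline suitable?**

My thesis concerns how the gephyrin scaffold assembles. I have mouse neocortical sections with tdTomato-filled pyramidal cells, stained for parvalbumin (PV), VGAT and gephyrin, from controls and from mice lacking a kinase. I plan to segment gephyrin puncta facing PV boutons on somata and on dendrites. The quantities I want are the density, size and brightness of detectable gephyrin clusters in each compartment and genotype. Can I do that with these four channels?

Yes, those channels suit your question.

This panel causes trouble when gephyrin stands in for the number of PV synapses. Somatic PV synapses lack detectable gephyrin more often than dendritic ones do, so requiring it understates the soma's share, and a receptor stain is needed to define the synapses. You, however, are measuring the scaffold itself. If somata have fewer visible clusters, that is part of your answer. Go ahead with the standard analysis.

1. Stain both genotypes together and image them with identical settings, at similar depths and without saturation. Brightness comparisons depend on this more than on anything else.
2. Hide the genotype labels, build a 3D surface from tdTomato, and divide it into soma and dendrites by a fixed rule.
3. Segment gephyrin with size and intensity thresholds set against background. Keep clusters at the filled cell's surface, so that those in neighboring cells stay out.
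4. Select clusters facing a bouton that contains both PV and VGAT. An edge-to-edge distance of up to 0.15 µm is a sensible starting point.
5. Shift the gephyrin channel and repeat the selection to estimate accidental pairings. Subtract these from your counts.
6. Divide counts by membrane area, and record each cluster's apparent volume and background-subtracted intensity. The smallest clusters will be below the optical resolution, so interpret their sizes cautiously.
7. Rerun with stricter and looser thresholds. Somatic clusters can be small, and a genotype that merely dims them could appear to have fewer.
8. Summarize by cell and compartment, then compare genotypes with the mouse as the unit of replication.

Label the result as PV-apposed gephyrin clusters per unit area, which is exactly what you set out to measure.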